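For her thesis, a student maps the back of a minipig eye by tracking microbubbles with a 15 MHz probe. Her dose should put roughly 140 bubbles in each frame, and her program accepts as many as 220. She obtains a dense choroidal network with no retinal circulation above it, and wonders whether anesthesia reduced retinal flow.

**What should she rule out before blaming anesthesia?**

Her detection limit, if reached, could erase the retina. Despite the apparent headroom, choroidal bubbles, clutter and noise may occupy all 220 places.

**How can she tell?**

She should reanalyze identical frames, removing only the limit. Continuous retinal vessels standing out from the vitreous background would identify a processing artifact.

**Can she quantify the new image?**

No, because it also admits false bubbles. She must reduce clutter and noise before localization, leave counts unforced, and confirm that the vitreous is almost empty.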